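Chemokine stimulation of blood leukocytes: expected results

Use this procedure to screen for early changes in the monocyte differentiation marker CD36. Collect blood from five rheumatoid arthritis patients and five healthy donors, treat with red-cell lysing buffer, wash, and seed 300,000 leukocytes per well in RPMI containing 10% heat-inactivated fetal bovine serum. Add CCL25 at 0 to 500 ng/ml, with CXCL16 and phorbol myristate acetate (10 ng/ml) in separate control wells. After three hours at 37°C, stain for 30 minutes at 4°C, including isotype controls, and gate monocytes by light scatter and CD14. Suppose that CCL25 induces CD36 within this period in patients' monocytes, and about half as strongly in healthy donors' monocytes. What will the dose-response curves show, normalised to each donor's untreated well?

Let's start with what the cytometer sees, which is anti-CD36 fluorescence on each event with monocyte scatter and CD14. Monocytes already carry plenty of CD36, so we are looking for a shift in intensity, as the percentage positive may barely move.

Could the preparation create that shift? Lysis, washing and contact with plastic can all nudge monocytes, but each donor's untreated well has the same history. If CCL25 did nothing, we would get a flat line near one. To hide a real response, handling would have to push CD36 almost to its ceiling or leave the cells unresponsive, which is unlikely after routine brief lysis. Neutrophils and lymphocytes remain in the well, but our gate largely excludes them. They might relay a signal to monocytes, yet that would still be CCL25-induced CD36, and would matter only if we claimed a direct action.

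What else carries the same signal? Platelets are rich in CD36 and can stick to monocytes, and an isotype control would not reveal them. To manufacture a dose response, though, their attachment would have to increase with CCL25. Washing removes many of them, and CCL25 is not an established platelet agonist. A steady platelet background could compress the fold changes somewhat, but to erase a twofold difference it would have to roughly double the patients' baseline relative to the healthy donors'. That seems unlikely. Platelets deserve more thought in the phorbol ester well, where they will be activated.

So we should see both curves start at one and rise with CCL25, possibly levelling off at the higher doses, with the healthy donors' rise about half that of the patients. Purely for illustration, if patients reach 1.6 times their untreated value, healthy donors should reach about 1.3. The procedure should show the supposed induction and the difference between groups.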